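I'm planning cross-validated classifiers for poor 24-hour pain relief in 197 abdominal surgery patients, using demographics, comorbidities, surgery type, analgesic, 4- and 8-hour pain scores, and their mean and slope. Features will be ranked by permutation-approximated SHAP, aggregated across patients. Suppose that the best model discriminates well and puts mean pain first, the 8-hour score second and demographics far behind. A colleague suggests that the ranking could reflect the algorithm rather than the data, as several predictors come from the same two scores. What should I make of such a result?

I start with what SHAP responds to, which is how much the fitted model's prediction moves when a feature is swapped for background values. It measures the model's reliance on that feature. Here the mean and slope are exact functions of the 4- and 8-hour scores, so I have four columns holding two measurements. A model could use the mean or its two components and predict identically, and permutation also creates impossible combinations of them. The credit could therefore shift enough to swap first and second place. The mean may well lead because averaging reduces rating noise, but this ranking cannot establish that.

Could the same redundancy produce the large gap over demographics? I imagine early pain carrying no information at all. Four related columns might attract some importance through overfitting, but they would not give good discrimination in held-out patients. Any real performance would have to come from other variables, which should then rank highly. Redundancy also tends to divide credit among the pain features, so their lead is unlikely to be an algorithmic accident. Pain at 8 hours predicting pain at 24 hours is just what I would expect from persistence within a patient.

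I also wonder what the pain scores might hide. Age, sex or surgery type could act through early pain, leaving little extra to contribute once it is known. That limits any causal reading of their low ranks, but it leaves the predictive result intact.

I would take the result as good evidence that early postoperative pain carries most of this model's predictive information, with demographics adding little. Your colleague's point applies to the order within the pain features, so I would report their grouped SHAP contribution and make no claim that the mean beats the 8-hour score. Refitting without all four, and comparing with a logistic model using only the two raw scores on the same folds, would show how much they contribute and whether you need anything more elaborate.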